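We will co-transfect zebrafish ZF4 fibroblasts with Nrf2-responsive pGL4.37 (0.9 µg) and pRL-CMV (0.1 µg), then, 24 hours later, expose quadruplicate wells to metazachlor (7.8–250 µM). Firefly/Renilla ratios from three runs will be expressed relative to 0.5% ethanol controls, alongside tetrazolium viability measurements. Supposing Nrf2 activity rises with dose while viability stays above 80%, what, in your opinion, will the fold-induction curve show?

The final number combines two signals. Metazachlor is an electrophilic chloroacetamide that consumes glutathione and can react with protein thiols. The resulting stress stabilizes Nrf2, which drives firefly transcription. Renilla comes from a CMV promoter, and the ratio reports Nrf2 faithfully only if treatment leaves that signal unchanged, or changes it solely through losses shared equally with firefly.

That assumption is weak at doses reaching 250 µM. Thiol stress can alter CMV transcription, slow translation and change protein turnover. Cell loss should largely cancel in the ratio, but these other effects need not, because the enzymes have different promoters and lifetimes. CMV can be stimulated by some stresses, although declining Renilla output is likelier with a sustained high dose of electrophile. The change need not be dramatic: a 30% fall inflates the ratio about 1.4-fold, and a halving turns a fourfold firefly rise into an apparent eightfold induction.

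Viability above 80% does not exclude changes of this size. Tetrazolium reduction measures metabolic capacity, which can persist after gene expression is impaired. It also averages over the whole well, whereas the light comes only from transfected cells, which may be a minority and are already burdened by DNA delivery and foreign protein production. These cells could be substantially affected with little change in the viability reading.

The curve will most likely rise with dose, but its upper part will probably overstate Nrf2 induction because the denominator is falling. It may even keep climbing after firefly has levelled off, distorting both the maximum and the EC50. Raw firefly and Renilla should therefore each be plotted against the ethanol control to establish the actual direction and size of the bias. Ratios can be trusted where Renilla is flat. Where it drifts, induction should be checked using firefly per unit protein and endogenous Nrf2 target transcripts.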